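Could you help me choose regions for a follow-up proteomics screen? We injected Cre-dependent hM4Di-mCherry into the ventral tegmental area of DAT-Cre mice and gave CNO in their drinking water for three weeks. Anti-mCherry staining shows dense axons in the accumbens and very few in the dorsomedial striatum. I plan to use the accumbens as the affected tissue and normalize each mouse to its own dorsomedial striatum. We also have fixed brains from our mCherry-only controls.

Check your reference region first. The fusion shows where receptor accumulates, so transduced axons can go unseen even after antibody staining. Systemic CNO acts at their cell bodies and could still reduce their output, in which case your normalization might cancel a real effect.

Confirm that your mCherry-only controls had comparable vectors, injections, expression times and labeled cell bodies. Then stain and image matched striatal sections from both groups identically. If unfused mCherry reaches the dorsomedial striatum, treat that region as potentially affected. Before calling it spared, measure dopamine release there with and without CNO.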